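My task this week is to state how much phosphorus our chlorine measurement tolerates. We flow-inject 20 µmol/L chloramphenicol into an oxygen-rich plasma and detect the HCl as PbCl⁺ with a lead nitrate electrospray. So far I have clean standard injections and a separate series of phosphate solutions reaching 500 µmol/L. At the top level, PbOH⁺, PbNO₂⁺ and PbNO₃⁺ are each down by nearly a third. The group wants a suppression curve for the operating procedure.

A curve drawn straight from those reagent ions would show about three times too much suppression, and corrections taken from it could put chlorine around 30% high. Their falling together tells me nothing about whether their products react. Phosphoric acid makes PbH₂PO₄⁺, which probably still captures chloride from HCl, only less efficiently. That fits lead's preference for chloride, for which solution formation constants are a good first guide.

What I lack is chlorine and phosphorus in the same vial. I will inject 20 µmol/L chloramphenicol at every phosphate level, in replicate and with blanks. For each level I will calculate S, the PbCl⁺ response relative to the clean standard, and f, the surviving fraction of original reagent ions, including hydrates. I will also scan for PbH₂PO₄⁺, though seeing it will not prove that it reacts.

The procedure will show measured S against phosphorus. For interpolation I can fit S ≈ f + α(1 − f), expecting the converted ions' relative reactivity, α, to be near 0.7. That formula is unvalidated, so I will check it with spiked samples and claim nothing beyond 500 µmol/L.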